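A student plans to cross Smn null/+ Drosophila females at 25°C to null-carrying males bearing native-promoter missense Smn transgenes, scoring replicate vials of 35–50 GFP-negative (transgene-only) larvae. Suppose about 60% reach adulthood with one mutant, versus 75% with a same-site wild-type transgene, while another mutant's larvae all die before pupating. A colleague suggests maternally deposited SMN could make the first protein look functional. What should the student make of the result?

Your colleague is right that these heterozygous mothers put normal SMN into their eggs. All three crosses share that supply, but it need not cancel: if it could carry animals to adulthood, it would make both good and useless transgenes look effective.

It would have to last through larval growth and metamorphosis to do that. Maternal SMN is diluted and degraded, and Smn null animals ordinarily die as larvae despite receiving it. Your second mutant shows the same limit, since its larvae get the same supply and none even pupates. That protein could conceivably interfere with maternal SMN, which a no-transgene cross would check, but the established lethality of nulls makes this unnecessary as an explanation. The shared promoter and insertion site also make the wild-type transgene a fair reference.

The student should conclude that the first mutant protein retains substantial function, supporting adult survival at about 80% of the wild-type transgene's rate, while the second cannot support development to pupation. Maternal carryover cannot plausibly explain 60% reaching adulthood. Whether 60% versus 75% is a real mild deficit depends on variation between vials, and the experiment does not test whether the mutant protein alone could support embryogenesis.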